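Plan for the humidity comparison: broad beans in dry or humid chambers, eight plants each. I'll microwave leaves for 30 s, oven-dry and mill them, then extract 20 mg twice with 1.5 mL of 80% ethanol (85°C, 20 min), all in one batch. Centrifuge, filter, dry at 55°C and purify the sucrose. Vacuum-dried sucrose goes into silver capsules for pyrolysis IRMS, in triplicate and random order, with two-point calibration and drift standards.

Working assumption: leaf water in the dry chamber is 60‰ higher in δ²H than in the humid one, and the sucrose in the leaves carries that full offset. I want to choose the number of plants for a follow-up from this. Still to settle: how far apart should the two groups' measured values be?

Let's count what enters the pyrolysis reactor. Direct analysis works simply for compounds such as alkanes, whose hydrogen is all carbon-bound and stays put. Sucrose has 22 hydrogens, of which 14 are on carbon and eight are in hydroxyl groups.

Those eight exchange rapidly in hot aqueous ethanol and again during purification. We have millilitres of solvent against a milligram or so of sugar, so both groups end up with the same laboratory signature at those positions. Vacuum drying removes water but leaves the exchanged hydrogen, and calibration cannot restore the lost signal. Processing one batch makes the added contribution equal in both groups, but the difference is still diluted.

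Could we lose carbon-bound signal too? Microwaving stops the enzymes quickly, and those bonds are stable under this extraction, so any loss should be small.

We should therefore expect 60 × 14/22, or about 38‰, with the dry group higher. We should size the follow-up using 38‰ and the measured between-plant scatter. At the same scatter, that takes roughly 2.5 times as many plants as 60‰ would suggest. To recover the carbon-bound difference, we multiply by 22/14, while absolute values need equilibration with known waters or derivatisation.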